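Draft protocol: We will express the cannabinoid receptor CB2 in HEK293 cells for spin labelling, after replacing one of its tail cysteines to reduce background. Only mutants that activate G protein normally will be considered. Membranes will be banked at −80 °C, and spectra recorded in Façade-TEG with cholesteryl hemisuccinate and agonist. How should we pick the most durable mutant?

Comments: Lost signalling is the obvious worry, but your entry requirement covers it. Notice instead that the protein passes through two environments, and could be judged in either. Surroundings that support a protein can conceal a defect that matters once they are removed.

Your banked membranes would be convenient to screen, but CB2 lacking its palmitoylated cysteine looks normal there and is fragile in detergent, possibly because palmitate anchors the tail in the micelle. A neighbouring substitution looks poor in membranes yet purifies almost as stable as wild type. A membrane shortlist could therefore keep the wrong one.

1. Purify wild type and every functional mutant at small scale into the spectroscopy buffer, matching agonist and cholesteryl hemisuccinate.
2. Heat at about 40–42 °C, withdraw timed aliquots onto ice, and rank by the fraction of activity retained.
3. Locate palmitate by tandem mass spectrometry, omitting reduction and alkylation and searching for 238.23 Da added to cysteine.
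4. Keep that cysteine, and take the best remaining mutant.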